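Reciprocal pull-downs are meant to establish which proteins belong to a complex: capturing either partner should recover the other. Real membrane partners often succeed in only one direction, however, possibly because tags are hidden or subunits detach. Insisting on both directions shortens the membership list.

Genome analysts face a similar loss when counting neighbouring DNA carried to new sites by mobile elements. Requiring a minimum length and a unique match excludes real segments that are tiny or occur in several insertions. Both rules describe a typical positive, then eliminate whatever differs before it is examined.

Exercise.

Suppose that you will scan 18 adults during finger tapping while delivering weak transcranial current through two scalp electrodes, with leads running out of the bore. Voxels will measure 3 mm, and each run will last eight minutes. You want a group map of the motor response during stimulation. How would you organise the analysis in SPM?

Solution. Look for a qualification that candidates must meet before testing, because unusual true cases will be lost there. SPM requires intensity above 80% of the global mean in every volume, and the group analysis requires that of everyone. Dim cortex corresponds to the one-way partner or tiny segment, and losing it would understate the motor response.

EEG equipment, probably its cables, can darken real cortex enough to put it outside this mask. Stimulation leads might do likewise, but the analogy cannot establish that. Settle it by overlaying individual and group masks on the anatomy and comparing holes with the mean images and lead positions. If coverage and intensity are intact, proceed. If excluded cortex retains signal, multiply each person's normalised, smoothed volumes by G/M, the grand mean image over their own mean, guarding against near-zero M. Identically placed electrodes might dim everyone alike, which this cannot correct. In that case, lower the intensity threshold and supply an explicit brain mask. Refit and confirm motor coverage before interpreting any absence.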